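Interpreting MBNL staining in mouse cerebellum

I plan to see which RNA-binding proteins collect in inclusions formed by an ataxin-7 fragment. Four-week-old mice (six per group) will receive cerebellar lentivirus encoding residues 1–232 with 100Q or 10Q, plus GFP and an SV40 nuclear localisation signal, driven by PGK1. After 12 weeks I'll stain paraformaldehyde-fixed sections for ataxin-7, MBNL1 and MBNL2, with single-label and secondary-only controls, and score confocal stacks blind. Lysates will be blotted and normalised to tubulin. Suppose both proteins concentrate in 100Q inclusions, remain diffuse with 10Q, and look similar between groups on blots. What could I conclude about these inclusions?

You could conclude that inclusions formed by the 100Q ataxin-7 fragment recruit both MBNL1 and MBNL2 in mouse cerebellum, and that this redistribution depends on the expanded repeat, with no obvious change in the overall amount of either protein.

The 10Q construct shares the vector, promoter, truncation, GFP and nuclear localisation signal, yet leaves both proteins diffuse. Those features alone therefore do not account for the pattern. The single-label and secondary-only controls address bleed-through and nonspecific secondary binding, while blind scoring of confocal stacks supports real overlap in three dimensions. Similar blot signals fit relocation of existing protein, although tissue lysates would not resolve modest changes confined to transduced cells.

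Might an overexpressed, tagged fragment trap proteins that full-length ataxin-7 at natural levels would not? That would matter for a claim about inclusions in patients with spinocerebellar ataxia type 7. Your question is which proteins collect in the inclusions that this fragment forms, and those are exactly the structures you are examining, so it does not alter the conclusion.

Report the proportion of inclusions positive for each protein and the enrichment over the surrounding nucleoplasm, using the mouse as the unit of replication, with six per group. A suitable statement would be: “MBNL1 and MBNL2 accumulate in inclusions formed by expanded ataxin-7(1–232), without a detectable change in their levels in cerebellar lysates.”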